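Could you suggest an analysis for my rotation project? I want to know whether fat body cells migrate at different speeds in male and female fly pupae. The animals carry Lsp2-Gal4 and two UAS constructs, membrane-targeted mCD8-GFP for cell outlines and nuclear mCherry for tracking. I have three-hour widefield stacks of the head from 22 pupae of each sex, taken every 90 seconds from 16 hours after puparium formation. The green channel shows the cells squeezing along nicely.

Go ahead and compare the sexes using the movies you already have. Project each stack, run automatic tracking on the red nuclei, and correct places where the tracker jumps between neighbours. Drop tracks shorter than 90 minutes. Divide the distance along each remaining path by its duration, and take one mean per animal. Compare the male and female means with Welch's t-test, giving the difference and its confidence interval. For the head at your sampling rate, values near 3 µm/min would be unsurprising. State the interval in your methods, since sparser frames give lower speeds.

The green label would call for an extra control if it bound actin. Under Lsp2-Gal4, both GMA-GFP and Utrophin-GFP change how fast these cells travel, the former with no obvious actin defects, which is why LifeAct-GFP is preferred for watching the cytoskeleton. Your GFP is anchored in the membrane and has no actin-binding domain. That concern does not apply, and you need no additional crosses to answer your question.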